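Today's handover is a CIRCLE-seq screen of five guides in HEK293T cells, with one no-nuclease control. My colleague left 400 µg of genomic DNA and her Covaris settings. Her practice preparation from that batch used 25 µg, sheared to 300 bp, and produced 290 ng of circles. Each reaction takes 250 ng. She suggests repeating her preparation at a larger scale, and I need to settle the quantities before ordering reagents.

Losing nearly 99% of the input looks dramatic, but about 1% recovery is what the standard protocol expects. I would reconsider the shearing if it were giving too few circles for the DNA available, as can happen with a small biopsy. That is where enzymatic fragmentation is worth trying. Here one ordinary preparation already fills a reaction, and I have 400 µg, so I will follow her suggestion.

Six reactions require 1,500 ng of circles. Her recovery was 290 divided by 25,000, or about 1.2%, which puts the input at roughly 130 µg. Seven preparations of 25 µg will give me one spare and use less than half the stock. I will order for seven.

I am keeping her instrument settings, checking the fragment size and circularizing at 5 ng/µL. Once the linear DNA is gone, I will pool and quantify the circles. Each guide gets 250 ng in 100 µL, with Cas9 and guide both at 90 nM. After sequencing, I will check that each intended target ranks near the top.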